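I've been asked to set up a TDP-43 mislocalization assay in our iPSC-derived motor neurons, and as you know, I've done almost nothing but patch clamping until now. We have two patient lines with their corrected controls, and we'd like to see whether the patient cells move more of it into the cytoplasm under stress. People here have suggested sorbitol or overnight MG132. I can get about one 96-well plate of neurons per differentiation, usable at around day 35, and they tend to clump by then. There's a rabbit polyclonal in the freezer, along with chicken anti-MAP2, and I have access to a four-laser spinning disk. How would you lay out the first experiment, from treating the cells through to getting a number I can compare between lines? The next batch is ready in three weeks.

I'd use sorbitol as the main stress and measure the cytoplasmic to nuclear TDP-43 ratio per neuron.

1. Test the polyclonal now on spare cells at 1:250 to 1:1,000, looking for crisp nuclear staining. Also test a mouse antibody against a soluble nuclear protein such as HDAC1, since stressed nuclei may release proteins nonspecifically. Avoid FUS and hnRNP A1, which also respond to sorbitol.
2. If you can still replate, seed about 15,000 cells per well on polyethyleneimine and laminin in an optical plate to limit clumping.
3. Scatter four lines, five conditions and three replicates across the inner 60 wells. Use untreated, 0.4 M sorbitol for 1 and 4 hours, DMSO, and 1 µM MG132 for 16 hours, all finishing together.
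4. Fix in 4% formaldehyde for 15 minutes, pipetting gently because neurons peel. Permeabilize in 0.2% Triton for 10 minutes and block in 5% goat serum for an hour.
5. Stain for TDP-43, HDAC1 and MAP2 (the last at about 1:2,000) overnight at 4°C, then add anti-rabbit 488, anti-mouse 568, anti-chicken 647 (all 1:1,000) and DAPI for an hour.
6. Take short 40x stacks at identical, unsaturated settings, aiming for 100 neurons per well.
7. In CellProfiler, use a plane through the nuclei, defining cytoplasm as the MAP2-positive soma minus a slightly expanded nucleus. Exclude clumps and dead cells, subtract background and divide the mean intensities.

Average the well medians, then compare each patient line's stress response with its corrected control's, checking survival too. Check the HDAC1 ratio under each stress separately. If it also rises, that shift isn't specific to TDP-43. Repeat the best condition over at least three differentiations, which are your true replicates.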